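Dear colleague,

A label that can exist apart from its carrier will report that carrier where there is none.

In plant roots, a red protein meant to stay inside a membrane compartment marks the cells using a gene. Some remains free and slips next door, so silent neighbours seem to use the gene too.

In animal scans, injected cells are followed by a radioactive metal. Dying cells spill it, it lodges in bone, and the scanner exaggerates how many cells settled there. Both signals are real, but have lost their owners.

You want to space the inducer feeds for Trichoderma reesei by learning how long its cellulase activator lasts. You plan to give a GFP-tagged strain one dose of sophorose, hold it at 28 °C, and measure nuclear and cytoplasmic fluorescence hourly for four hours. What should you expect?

You too are trusting a sturdy label after its carrier has had time to perish. GFP is your metal, and the activator your dying cell. Expect bright nuclei to outlast the intact factor, tempting you to feed too seldom. In roots, the stray protein betrays itself by its location. You may get no such warning, because free GFP appears to cross this fungus's nuclear pores poorly.

Steady nuclei in dark cytoplasm can therefore conceal an activator that is being destroyed. Freeze biomass immediately after each image, extract it cold with protease inhibitors, and run an anti-GFP Western blot with about 20 µg per lane. Keep everything down to free GFP, at 27 kDa, on the membrane. If fragments gain ground, base your feeding interval on the loading-normalized full-length band.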